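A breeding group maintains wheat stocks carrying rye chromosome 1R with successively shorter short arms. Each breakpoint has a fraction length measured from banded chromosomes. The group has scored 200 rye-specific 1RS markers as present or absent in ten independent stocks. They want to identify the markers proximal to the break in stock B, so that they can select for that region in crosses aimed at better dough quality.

Call a marker proximal only when it is present in B and in every stock broken farther out. This rule follows from how the chromosomes formed.

Let a marker lie at distance x from the centromere, and let stock i break at b(i). Simple truncation retains the marker when x < b(i). If x < b(B) and b(B) < b(j), then x < b(j), so stock j must retain it too. The retained sets are nested.

However, a broken chromosome may also pick up a distal fragment too small for banding to reveal. Presence in B then means either that x < b(B) or that x lies on the fragment. B alone cannot separate these cases, however often it is assayed. Independent stocks are unlikely to share the fragment, so those broken between b(B) and x expose it by scoring negative.

Nesting also supplies the breakpoint order. Count the cases where a supposedly shorter arm has a marker that a longer one lacks, and reorder the stocks to minimize that count, treating measured lengths as provisional. Retest isolated exceptions. Give shared exceptions their own bin, positioned from the other stocks, and check against a rye map before selecting.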